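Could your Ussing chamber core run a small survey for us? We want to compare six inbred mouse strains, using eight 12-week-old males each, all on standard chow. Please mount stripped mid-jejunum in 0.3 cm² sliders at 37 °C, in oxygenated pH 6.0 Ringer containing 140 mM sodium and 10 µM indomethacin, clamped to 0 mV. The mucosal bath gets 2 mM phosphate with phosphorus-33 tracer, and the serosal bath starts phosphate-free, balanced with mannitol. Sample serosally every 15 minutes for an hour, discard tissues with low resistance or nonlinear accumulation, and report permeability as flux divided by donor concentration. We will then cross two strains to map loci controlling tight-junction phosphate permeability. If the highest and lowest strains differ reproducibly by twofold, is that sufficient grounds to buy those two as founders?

The cross is meant to map a tight-junction property, so I need to know whether flux divided by concentration measures one. Clamping to 0 mV removes the electrical driving force, stripping reduces the subepithelial barrier, and the exclusions should remove damaged tissue. Age, sex and diet are matched, and a reproducible difference is unlikely to be noise.

That leaves the route the tracer takes. With 140 mM sodium and living, oxygenated tissue, phosphate can also cross through cells using sodium-coupled carriers. Does pH 6.0 prevent that? Not reliably, since NaPi-IIb retains activity and PiT carriers prefer monovalent phosphate. Linear accumulation is no help either, because steady carrier transport is also linear.

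Perhaps 2 mM swamps the carriers. Their typical Km is around 0.1 mM, so they would be near saturation, but that only means they contribute their maximum flux. Whether passive flux dwarfs it is unmeasured. The best reassurance is that adult mice express NaPi-IIb mainly in the ileum, so jejunal flux may well be mostly paracellular. Yet I cannot assume that for all six strains, and choosing the extremes could select precisely the strain with unusual jejunal carrier activity. The risk is an expensive cross that maps transporter regulation.

Separating the routes is cheap by comparison. Passive flux should scale roughly with concentration, while saturated carrier flux should stay flat, so the slope isolates the passive component.

I am confident that the twofold difference alone is insufficient. I would run the survey, then retest the two extreme strains at, say, 2, 10 and 30 mM phosphate, with sodium, pH and osmolality matched. Buy them as founders only if the difference persists in the slope of flux against concentration.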